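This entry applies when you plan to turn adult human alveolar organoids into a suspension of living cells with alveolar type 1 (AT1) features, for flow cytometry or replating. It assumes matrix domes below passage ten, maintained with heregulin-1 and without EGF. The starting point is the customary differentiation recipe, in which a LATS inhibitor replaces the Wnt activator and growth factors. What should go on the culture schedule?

1. Expand for 10 days, then add the inhibitor to complete expansion medium for 7 days, feeding every 2–4 days. This is the key change, since AGER is induced while growth continues. The customary recipe gives small, vacuolated organoids. Withdrawal stunts them, and if it also accounts for their ill health, as is likely, retaining the factors helps twice.
2. Digest in about 1 mL of TrypLE per well of a six-well plate at 37 °C, pipetting and looking every 4 minutes. Allow up to 30 minutes, because the organoids still become compact, and if the inhibitor itself makes them hard to separate, neither medium will spare you.
3. Once most cells are single, quench with 10 mL of cold wash medium and spin at 400 × g for 5 minutes.
4. Record viability and live AGER-positive cells per dome. Compare with stained intact domes, which can reveal a shortfall if digestion destroys mature cells.
5. Size the experiment from that count, and label the product a mixed, mostly transitional population.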